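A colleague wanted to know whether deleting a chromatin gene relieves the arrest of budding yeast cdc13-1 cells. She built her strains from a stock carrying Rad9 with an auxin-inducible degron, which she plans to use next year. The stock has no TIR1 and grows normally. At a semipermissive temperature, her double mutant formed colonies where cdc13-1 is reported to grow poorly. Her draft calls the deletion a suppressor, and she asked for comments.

The claim is premature, because the tag could be the suppressor. Even without auxin or TIR1, a degron can cut protein abundance about tenfold. Healthy cells would hardly miss Rad9, but cdc13-1 arrest depends on it, so sharing the tag cancels nothing. She should blot tagged and untagged cells with an antibody against Rad9 itself, then plate the single and double mutants with and without the tag. Rescue in untagged cells supports her claim. Rescue of the tagged single mutant implicates the tag, and rescue requiring both changes is a joint effect.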